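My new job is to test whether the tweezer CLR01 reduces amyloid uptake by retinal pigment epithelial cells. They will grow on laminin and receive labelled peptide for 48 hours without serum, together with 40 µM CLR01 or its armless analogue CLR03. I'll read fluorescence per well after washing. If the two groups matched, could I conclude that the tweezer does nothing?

Both groups are dosed, so equality could mean that neither moved or that both did. A reference with its own activity can absorb the difference being sought. In cultured cells, chelators meant to remove zinc make the Hv1 proton channel open more readily, and the real activator albumin then adds nothing, probably because both favour one state.

Here, CLR01 might reduce uptake while CLR03 reduces the number of healthy cells, and I would discard a working inhibitor.

In serum-free fibroblasts, limited evidence shows CLR03 lowering 24-hour MTT viability above 16.7 µM, with CLR01 tolerated up to 50 µM. For my cells and longer exposure, that is only grounds for suspicion. I'll titrate both from 5 to 50 µM under my own conditions, using MTT and nuclear counts, and set separate ceilings at 90% of vehicle. If both pass at 40 µM, the matched design stands. If only CLR03 fails, I'll match doses below its ceiling and compare 40 µM CLR01 with vehicle.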